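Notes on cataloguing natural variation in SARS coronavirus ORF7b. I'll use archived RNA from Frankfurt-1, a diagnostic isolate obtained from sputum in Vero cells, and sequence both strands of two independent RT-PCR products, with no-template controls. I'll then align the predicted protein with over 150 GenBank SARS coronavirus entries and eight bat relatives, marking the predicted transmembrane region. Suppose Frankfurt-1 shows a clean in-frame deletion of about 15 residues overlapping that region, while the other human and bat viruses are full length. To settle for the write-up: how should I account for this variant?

My first question is whether the deletion is really in the RNA. Reverse transcriptase can skip across structured templates, but the same clean junction, removing about 45 nucleotides, in two independent products read on both strands makes that unlikely. I accept that the archived stock carries it.

What I cannot assume is that the patient's virus did. This RNA comes from an isolate grown in Vero cells, and ORF7b is an accessory gene that is dispensable in culture. A deletion can therefore arise and take over within a few passages, through a bottleneck or a modest growth advantage. Both RT-PCR products come from that same stock, so their agreement says nothing about when it arose. ORF7b is only about 44 residues long, so losing a third of it, including part of its membrane anchor, probably disrupts its function. Its retention in all the other human and bat viruses fits a loss in culture. Accessory gene deletions do also occur in patients, so the alignment alone cannot prove this.

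I would report it as a deletion in the Vero-passaged Frankfurt-1 stock, most likely acquired or enriched during culture, and exclude it from the tally of natural variation. I would give the passage history, check whether any GenBank entries derive from the same isolate, and avoid inferring adaptation to humans. To establish its origin, I would sequence the original sputum RNA or the earliest available passage, deeply enough to detect a minority variant. Full-length sequence there would support a culture origin, while finding the deletion in sputum would justify calling it natural.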